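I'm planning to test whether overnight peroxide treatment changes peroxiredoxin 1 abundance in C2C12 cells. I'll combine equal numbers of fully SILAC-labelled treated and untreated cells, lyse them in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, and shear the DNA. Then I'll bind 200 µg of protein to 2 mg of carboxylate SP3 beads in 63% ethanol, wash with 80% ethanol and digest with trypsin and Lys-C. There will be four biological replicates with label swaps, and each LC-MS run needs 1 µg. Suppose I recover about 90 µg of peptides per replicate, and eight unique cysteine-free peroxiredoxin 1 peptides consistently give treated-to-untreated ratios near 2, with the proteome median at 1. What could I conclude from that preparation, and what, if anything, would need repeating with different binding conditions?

Recovering 90 µg from 200 µg is a modest yield, but it is enough for about ninety injections. The missing material matters only if losing it could have changed the ratio. You combine the cells before lysis, so heavy and light proteins meet the same beads, ethanol and washes. If binding at pH 6 in that much buffer and detergent is inefficient, it should be equally inefficient for both labels.

The exception would be if peroxide changed the protein into a form that binds differently. Your treated cells may contain more hyperoxidized or disulfide-linked peroxiredoxin 1, while the controls contain more reduced protein that becomes capped with N-ethylmaleimide. A preference among those forms would follow the treatment through a label swap, and the proteome median would not expose it. However, SDS unfolds the protein, and SP3 captures it mainly through solvent-driven aggregation of the whole chain. I would not expect changes at a few cysteines to produce a consistent twofold difference in capture. You also describe no clearing spin that would discard an aggregated pool beforehand.

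Oxidation is much more likely to mislead you at the peptide level, where a modified cysteine changes the mass and the ordinary peptide seems to disappear. Your eight peptides contain no cysteine, and their agreement makes a local effect, such as methionine oxidation or a missed cleavage, a poor explanation. The median of 1 argues against unequal mixing, and the swaps deal with label effects and light contaminants.

You could conclude with good confidence that overnight peroxide roughly doubles peroxiredoxin 1 abundance relative to the rest of the proteome in the cells you harvested. That leaves open whether synthesis rose or degradation slowed, and how much of the enzyme is active. Go ahead with the preparation as planned. On those results, nothing would need repeating with different binding conditions.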